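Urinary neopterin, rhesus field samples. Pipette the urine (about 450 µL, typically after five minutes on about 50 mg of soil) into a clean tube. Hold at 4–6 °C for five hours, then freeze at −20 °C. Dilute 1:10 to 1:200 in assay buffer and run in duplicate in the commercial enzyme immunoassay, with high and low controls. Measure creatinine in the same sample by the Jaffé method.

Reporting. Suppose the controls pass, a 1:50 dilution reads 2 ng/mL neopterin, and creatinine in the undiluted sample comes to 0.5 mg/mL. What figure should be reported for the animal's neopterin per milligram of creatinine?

Let's first put both measurements on the same footing. The 1:50 dilution reads 2 ng/mL, so the urine contains 100 ng/mL. Our 450 µL therefore holds about 45 ng of neopterin and 225 µg of creatinine.

Could the soil have removed enough of either to matter? We have about 0.11 g of soil per mL, so losing a fifth would need a partition coefficient above 2 mL/g, with equilibrium reached in five minutes. Neopterin is small and polar, so we expect weak binding. Creatinine can bind to clay as a cation, but it is mostly neutral at urinary pH. Also, the soil offers roughly 5–10 microequivalents of exchange sites, against tens of microequivalents of competing urinary cations. Losses should be small, and liquid simply soaking away takes both analytes together.

Could soil microbes or leachates change the readings instead? Five minutes of contact followed by five cold hours allows little growth or degradation. To raise neopterin by a fifth, that pinch of soil would have to release 9 ng, which would need its roughly 10 µL of moisture to be nine times richer than the urine. That is unlikely. Any immunoassay interferents are diluted fiftyfold, and trace soil chromogens are competing with about 4 mM creatinine in the Jaffé reaction.

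We have no reason to apply a correction, so we divide 100 ng/mL by 0.5 mg/mL and report 200 ng neopterin per mg creatinine.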